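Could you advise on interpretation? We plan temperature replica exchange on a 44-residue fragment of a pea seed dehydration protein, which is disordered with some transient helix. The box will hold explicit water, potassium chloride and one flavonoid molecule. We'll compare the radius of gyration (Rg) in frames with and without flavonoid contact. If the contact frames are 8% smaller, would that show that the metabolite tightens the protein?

Consider how a frame gets into your baseline: it has to have escaped an encounter. If encounters favour some shapes and exchange is slow, the escapees may be a skewed sample, and a contrast with them can reflect sorting alone.

Your flavonoid might hold on to compact chains, leaving open ones to represent the free protein. You would then overestimate tightening, or report some that doesn't exist.

In REST2 simulations of a disordered protein, unbound frames can be roughly 1 Å larger than a separate ligand-free ensemble despite apparent convergence, probably through this sort of capture. That can be the entire apparent effect. For your protein and sampling method it is only a suspicion, and even the direction could differ.

To settle it, simulate the fragment without flavonoid, keeping the force field, box and temperatures, for a comparable time. Subtract that run's mean Rg from both your contact and no-contact means, with blocking errors. The first difference measures the change on binding. If the second rivals your 8% gap, that gap can't support the claim.

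Even if size proves unchanged, plot Rg against the number of helical six-residue windows for the bound and ligand-free ensembles. A compact helical state can become more common without moving the average.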